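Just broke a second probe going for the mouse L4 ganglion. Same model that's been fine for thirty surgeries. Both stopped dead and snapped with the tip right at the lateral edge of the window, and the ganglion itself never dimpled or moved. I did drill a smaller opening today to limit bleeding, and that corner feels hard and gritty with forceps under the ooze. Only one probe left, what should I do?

You're almost certainly hitting bone, so keep the last probe out until you've cleared the path. A dead stop at the same gritty spot, with no movement of the ganglion, suggests that the smaller window has left a lateral shelf, probably articular process or pedicle.

If the animal is still under and stable, control the ooze first with saline-soaked gelatin sponge and light pressure for a minute or two. Irrigate, remove any probe fragments, and feel around the corner with fine forceps at high magnification to find how far the shelf extends. Take it back to your usual window size with fine rongeurs, or thin it with a small burr under saline and lift off the last layer, keeping the ganglion protected. A little bone wax on the cut edge should control bleeding, but keep it out of the probe's path.

Then test the route with something expendable, such as a fine tungsten wire, in the same holder at the same angle. It should reach the ganglion and gently dimple the surface without touching anything else. Aim for a couple of hundred microns of clearance, and check that the wider part of the probe will also clear at full depth. If the wire stops early, there's still bone in the way. If you can't safely remove more, shift the entry medially onto clearly visible ganglion or change the angle, and test again.

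Only then mount the last probe. Wick the field clear so you can see the tip all the way in, advance at your usual slow rate, and back off at the first hint of bowing. If you can't get a clear view and a clean test pass, or the animal is deteriorating, save the probe for another surgery with your original window.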